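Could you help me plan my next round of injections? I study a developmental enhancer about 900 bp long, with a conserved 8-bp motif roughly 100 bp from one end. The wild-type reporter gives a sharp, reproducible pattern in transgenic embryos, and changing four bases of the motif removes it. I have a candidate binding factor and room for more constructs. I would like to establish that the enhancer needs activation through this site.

The most useful addition is a construct lacking the whole neighborhood. Several independent substitutions can silence an enhancer that tolerates losing the same site, possibly because a damaged local complex disables everything else.

1. Make two different substitutions across all eight bases, preserving spacing. This guards against creating a new binding site, although both could cause the same disruption.

2. Truncate from the nearby end past the motif. Use two nested endpoints, since deeper cuts may remove other inputs. A motif-only deletion could be just another local injury.

3. Inject these beside the wild type, because truncations can behave differently between systems. Record expressing embryos out of all transgenics, with pattern and strength in each tissue.

4. Read the constructs together. If both kinds reduce expression, activating input is supported, although truncation removes neighbors too. If only truncation does, other removed sequence probably contributes. If neither does, look for redundant sites and repeat the substitution in an active fragment lacking them. If only substitutions do, the remainder can work without this input, and you need the next two steps.

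5. Invert roughly 50–80 bp around the motif, with and without a substitution. Repeat with different breakpoints to control for junctions. Rescue of the mutant supports context-dependent disruption, provided the unmutated inversion works. The evidence for this test is narrow, and loosely organized enhancers may behave differently.

6. Before rejecting your activator, especially if inversion does not rescue, mutate neighboring sites alone and with the original substitution. Increased or restored expression suggests a repressor. Truncation could have removed it along with a real activator, leaving little net change.

7. Edit the endogenous enhancer before making claims about long-range function. Sequence that is dispensable beside a reporter promoter may still be needed to activate a distant gene.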